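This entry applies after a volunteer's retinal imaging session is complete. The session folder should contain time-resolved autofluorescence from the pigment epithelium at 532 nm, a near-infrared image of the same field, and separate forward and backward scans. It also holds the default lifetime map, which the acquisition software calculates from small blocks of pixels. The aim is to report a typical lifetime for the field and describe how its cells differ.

These data build up photon by photon under light levels limited by eye safety, so each pixel's histogram is sparse, especially at late times. Combining a cell's photons before fitting generally gives longer mean lifetimes than the default map. Better sampling of the slow tail is a plausible but untested explanation.

1. Outline cells in the clearest channel. Smooth only that segmentation image, because the decays must retain their original counts.
2. Register dimmer channels by vessels and fluorescence patterns, then copy the mask, so that every channel describes the same cells.
3. Add the raw histograms within each cell. Exclude partial cells and one-pixel borders to limit incomplete or mixed signals.
4. Require at least 300 photons and fit two exponentials by maximum likelihood, which suits counting noise. Record τm = a₁τ₁ + a₂τ₂, where a₁ + a₂ = 1.
5. Compare cells by the phasor coordinates of their histograms h(t): g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), with ω equal to 2π times the laser pulse frequency. These repeat best. Report fit components only as image averages, because pooling does not make them dependable for single cells.
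6. Report paired differences between cell and block fits of the same recording. The evidence is limited and other groups' results are mixed, so we need our own estimate. Neither a good χ² nor the absence of a brightness trend excludes an offset.
7. Randomly reduce cell histograms to block-level counts and refit. A fall in τm supports the photon explanation. Try Bayesian fitting as well, since the offset can depend on the estimator.
8. Confirm repeatability across scan directions and visits. Values should survive a one-pixel mask shift and lose agreement after a 90° rotation, showing that they belong to particular cells.
9. Use one analysis for all compared groups, because the offset can resemble aging. Base sample sizes on variation between volunteers, since cells from one eye are not independent.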